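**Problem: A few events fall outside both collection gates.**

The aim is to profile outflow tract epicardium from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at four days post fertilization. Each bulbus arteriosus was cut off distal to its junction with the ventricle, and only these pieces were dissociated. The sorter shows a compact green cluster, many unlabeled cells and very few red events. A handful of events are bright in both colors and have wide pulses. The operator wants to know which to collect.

Collect the live, EGFP-positive, mCherry-negative singlets as usual, and discard the wide, bright events.

Rejecting red events causes trouble when the sample is meant to represent the ventricle. In larvae with these reporters, some ventricular epicardial cells carry weak mCherry signal. A green-only gate on whole hearts removes them and probably tilts the sample toward the outflow tract. In that setting, you would locate the double-positive cells by imaging and keep those that proved epicardial.

Here, the ventricles never entered the tube. There is no ventricular epicardium for the gate to lose, and the outflow tract is the intended tissue. Strong signal in both colors together with a wide pulse suggests aggregates, so admitting those events would only risk contamination.

Set the boundaries with nonfluorescent and single-color controls, apply the viability and singlet gates, and sort. Afterward, confirm that postnb, wt1a and aldh1a2 are enriched and that sarcomeric transcripts are scarce. Label the sample as tcf21-positive outflow tract epicardium, and record where the cut was made.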